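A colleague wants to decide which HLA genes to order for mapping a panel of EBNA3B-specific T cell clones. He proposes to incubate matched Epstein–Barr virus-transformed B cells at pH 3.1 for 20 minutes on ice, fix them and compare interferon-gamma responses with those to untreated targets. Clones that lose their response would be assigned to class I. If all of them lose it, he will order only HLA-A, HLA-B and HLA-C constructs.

Assign the clones with class-specific blocking antibodies before ordering anything. His treatment removes T cell-detectable epitopes from both MHC classes in these B cell lines, including several HLA-DR epitopes and an HLA-DQ epitope from EBNA1 and EBNA3B. Class II-restricted clones could therefore lose their response too, and he would buy a panel lacking the genes they need.

He should test each clone on untreated targets with antibodies against class I, HLA-DR, HLA-DQ and HLA-DP, alongside isotype controls and antigen-negative targets. Responses should be below saturation so that inhibition is visible.

The acid is useful for a different question. These cells survive it and present again, so neutralising, washing and reculturing them reveals epitope resupply when samples are fixed immediately and over several days. Other class II alleles might not be cleared, and any such experiment should begin by confirming survival, loss of recognition and return for each new combination.

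For the present purchase, he should order the donor's alleles from whichever HLA groups the antibodies implicate.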